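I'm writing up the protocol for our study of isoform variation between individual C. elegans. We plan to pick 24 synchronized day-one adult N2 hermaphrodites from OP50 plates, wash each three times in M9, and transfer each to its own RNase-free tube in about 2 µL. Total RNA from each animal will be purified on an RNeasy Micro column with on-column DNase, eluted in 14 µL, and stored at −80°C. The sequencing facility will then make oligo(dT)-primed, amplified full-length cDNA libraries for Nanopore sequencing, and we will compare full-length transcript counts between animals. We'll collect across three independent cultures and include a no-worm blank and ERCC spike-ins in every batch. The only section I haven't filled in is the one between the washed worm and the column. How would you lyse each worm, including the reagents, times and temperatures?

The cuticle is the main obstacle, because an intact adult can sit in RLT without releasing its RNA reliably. I could digest it or break it, so what protects the RNA while each of those happens? In a warm detergent and proteinase K mix, cells can open before the protease has destroyed their nucleases, leaving minutes in which transcripts may be cut. The fragments would still bind the column, so yield could look normal. With oligo(dT) priming, though, each break loses the 5′ end, and uneven damage would resemble isoform differences between animals. Breaking the worm in guanidine should inactivate nucleases as they are released.

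I would therefore bead mill with no digestion or heating. Put each washed worm straight into a mill tube holding a 5 mm RNase-free steel bead and 350 µL of RLT with 1% β-mercaptoethanol and your spike-ins. Mill immediately at room temperature for 2 minutes at 25 Hz, reverse the rack and repeat. Spin for 3 minutes at full speed, mix the supernatant with an equal volume of 70% ethanol, and load the column.

These settings are starting points, so first check yield and electrophoretic integrity on pools of about 30 worms.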